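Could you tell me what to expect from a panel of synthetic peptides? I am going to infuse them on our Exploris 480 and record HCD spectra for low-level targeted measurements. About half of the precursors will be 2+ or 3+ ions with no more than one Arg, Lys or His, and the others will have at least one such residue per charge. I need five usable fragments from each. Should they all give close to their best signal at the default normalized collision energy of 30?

No, expect the two halves to differ. Ions with more charges than basic residues prefer lower energies as a group, and roughly three quarters of them should gain clearly from tuning on infusion. Only about a third of the others should. An optimum can fall as low as the mid-teens with five fragments already well formed, although you should not take that value as typical. A proton lacking a basic side chain to hold it may ease backbone cleavage, or higher charge itself may contribute.

Begin with the first half of your panel. For every charge state from 1+ to 4+ that you see, cover energies 4 to 42 in steps of 2, taking five scans at each in random order. Rank the fragments of three or more residues, and locate the highest mean intensity of the fifth. Call the gain clear if it reaches 1.5 times the signal at 30, with p below 0.05 in a one-sided Welch's test. Then sweep the second half, and give each precursor its own measured optimum.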